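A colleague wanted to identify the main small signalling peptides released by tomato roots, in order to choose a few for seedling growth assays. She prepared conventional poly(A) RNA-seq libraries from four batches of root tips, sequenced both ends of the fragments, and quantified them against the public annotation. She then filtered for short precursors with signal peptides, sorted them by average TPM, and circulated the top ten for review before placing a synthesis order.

Read coverage can be very uneven along a transcript, and a gene for a short peptide may have most of its reads in a long 3′ untranslated region (UTR), with few in its coding sequence (CDS). Transcript TPM counts them all, and length normalisation does not remove the excess. Her top ten could therefore include peptides that roots scarcely produce. I recommend rebuilding the list from CDS coverage.

1. Map the reads to the genome with a splice-aware aligner. Compare each candidate's CDS with the alignments, since small genes are often missed or misannotated.

2. Restrict counting to the whole precursor CDS. This is the change that matters most, because default exon counting includes UTRs. Allocate multimapping reads fractionally and combine inseparable paralogues.

3. Compute depth as aligned CDS bases divided by CDS length, without double-counting overlapping mates. Counting whole fragments would favour tiny CDSs that many fragments only partly overlap. Avoid mapping to extracted CDSs that are close to the fragment length.

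4. In each batch, compute CDS-based TPM as 1,000,000 × depth ÷ the total of the depths of all coding genes. Order candidates by their four-batch mean.

5. Retain the original TPM, and calculate 3′ UTR depth ÷ CDS depth. No accepted threshold exists, so compare with similarly long transcripts in that library. Widespread 3′ excess points to degraded RNA combined with poly(A) selection. An isolated excess points to something gene-specific or to faulty annotation or mapping.

6. Plot coverage for all leading genes and any that move sharply, checking that the mature peptide region has reads. Follow the CDS ranking wherever UTR reads cause the conflict.

If coverage is even, her list should largely survive. The procedure is unsuitable for 3′-tag libraries and cannot see translation, processing or peptide turnover. Its support is thin and comes from animals, so mass spectrometry of root exudate would be a useful check.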